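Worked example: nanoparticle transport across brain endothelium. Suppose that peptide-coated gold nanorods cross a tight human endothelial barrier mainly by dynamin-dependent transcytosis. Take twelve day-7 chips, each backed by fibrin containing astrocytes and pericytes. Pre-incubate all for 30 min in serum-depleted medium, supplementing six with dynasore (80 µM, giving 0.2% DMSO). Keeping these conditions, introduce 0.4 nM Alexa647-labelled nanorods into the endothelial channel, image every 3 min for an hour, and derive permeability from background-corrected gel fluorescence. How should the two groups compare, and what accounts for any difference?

Dynamin pinches off clathrin-coated pits and caveolae, so under your premise, inhibiting it removes the main route across. Dynasore acts within minutes, and 80 µM with a 30 min pre-incubation is a normal working condition. It loses activity by binding serum proteins and reverses on washout, but your serum-depleted medium and continued exposure cover both.

The permeability calculation was developed for soluble tracers, and assumes that fluorescence tracks concentration and that material moves into the gel once across. Gold can quench Alexa647, but a fixed brightness per rod cancels against the channel signal and is shared by both groups. Rods tens of nanometres long are also much smaller than typical fibrin pores, and could diffuse very roughly 100–300 µm in an hour. Some sticking or cellular retention may affect the absolute value, but it would have to push the control signal down to background to conceal the difference. Stably coated rods should meet the assumptions well enough for this comparison.

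As written, only the dynasore chips receive DMSO, so the solvent could in principle contribute. However, appreciable membrane permeabilisation generally takes concentrations of a percent or considerably more, and 0.2% for 90 min is normally well tolerated by endothelium. Any leak it caused would also raise transport, opposing the expected effect. Adding 0.2% DMSO to the controls is tidy and cheap, but the solvent is an implausible explanation for a substantial drop.

You should see gel fluorescence rise more slowly in the six dynasore chips, giving a clearly lower apparent permeability than in the six controls, because dynamin-dependent uptake and transcytosis are inhibited. Expect some residual transport from incomplete inhibition, dynamin-independent uptake and minor leaks.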